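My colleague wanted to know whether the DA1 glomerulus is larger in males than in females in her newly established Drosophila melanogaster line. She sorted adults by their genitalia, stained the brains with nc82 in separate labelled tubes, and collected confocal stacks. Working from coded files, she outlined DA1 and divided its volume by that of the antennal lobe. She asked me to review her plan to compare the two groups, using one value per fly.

Her plan is sound. Relying on DA1 causes trouble when a brain's sex must be inferred from its image. For that job, the male-enlarged arch, ring and lateral junction of the protocerebrum give much stronger evidence and should be inspected first. Here, sex was established from the genitalia before dissection, and DA1 is itself the subject of the question. She should decode the files, compare the relative volumes with Welch's t test, and report the difference between the sexes with its confidence interval.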